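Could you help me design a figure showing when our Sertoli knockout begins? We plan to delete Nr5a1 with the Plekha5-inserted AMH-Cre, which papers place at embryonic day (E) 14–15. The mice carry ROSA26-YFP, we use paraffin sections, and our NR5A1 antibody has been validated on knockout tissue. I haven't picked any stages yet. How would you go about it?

Antibody specificity is the usual concern, but your knockout validation covers that. I would think harder about the date, since it is inherited from other people's sampling. Finding a change at some stage sets the latest time it could have begun, and slow decay of existing RNA and protein can make it look later still. If you build the figure around E14–15, even your first panel may show a finished knockout, and you could credit early effects to the wrong stage.

This line can switch on YFP in essentially all Sertoli cells by E12.5, while NR5A1 is still present, and NR5A1 can be gone by E13.5. Not every lab finds the same timing, so establish yours.

Collect E11.5, E12.5 and E13.5, with E14.5 to confirm loss. Sex the E11.5 embryos by PCR, because they have no cords yet, and treat that stage as a candidate negative only. Identify Sertoli cells by GATA4 or WT1 together with position in the cords, as SOX9 and AMH fade after NR5A1 loss. For each embryo, plot the fraction of Sertoli cells with YFP and the fraction of YFP-positive cells without NR5A1, and give each transition as an interval between stages.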